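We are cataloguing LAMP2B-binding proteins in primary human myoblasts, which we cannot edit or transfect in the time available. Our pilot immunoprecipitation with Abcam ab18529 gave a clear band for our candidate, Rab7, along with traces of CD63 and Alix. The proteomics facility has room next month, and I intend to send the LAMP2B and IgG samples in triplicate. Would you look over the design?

Add an anti-LAMP2A arm. The antibody ab18529 can bring down plenty of LAMP2A, whose partners include CD63 and Alix, and such passengers would pass your IgG comparison. This rests on qualitative evidence from a single human line, so check your own material first.

1. Lyse in 0.5% NP-40 and divide equally among ab18529, anti-LAMP2A ab18528, pan-LAMP2 and matched IgG. Wash in 0.15% NP-40.
2. Probe all eluates for both isoforms, Rab7, CD63 and Alix. The crucial result is whether the ab18529 eluate contains LAMP2A, which would make it a mixed pulldown.
3. Divide Rab7 signal by LAMP2A signal for each isoform pulldown, using unsaturated bands on the same blots. Similar ratios suggest that LAMP2A accounts for Rab7, although tail antibodies can displace partners.
4. Submit both isoform pulldowns with IgG. Treat hits favoring ab18529 as candidates, and leave shared hits unassigned.

If capture is mixed, write that Rab7 co-precipitated with an anti-LAMP2B antibody that also recovers LAMP2A. Firm assignment must await editable cells, where recovery should survive LAMP2A knockout and vanish without LAMP2B.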